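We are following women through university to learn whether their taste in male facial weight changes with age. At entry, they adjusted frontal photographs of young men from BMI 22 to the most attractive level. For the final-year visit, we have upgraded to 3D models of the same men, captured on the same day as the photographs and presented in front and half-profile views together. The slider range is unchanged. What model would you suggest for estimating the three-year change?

No model can separate time from your display upgrade as the design stands. Two-view 3D alone can raise preferred BMI by about 1.4 units, making women seem to outgrow a preference for slimness. Even replacing the raters with a similar group would usually matter much less.

At the final visit, present both formats in randomized blocks. Estimate change as final photograph setting minus entry photograph setting, averaged across women. Separately, average the same-visit 3D-minus-photograph differences to link future visits. Don't simply subtract 1.4, because that estimate rests on few faces from one laboratory.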